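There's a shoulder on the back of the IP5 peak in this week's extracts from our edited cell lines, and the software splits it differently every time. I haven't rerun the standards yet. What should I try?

My best bet is a second IP5 isomer that is only partly resolved, especially if your edit affects an inositol phosphate kinase or phosphatase. Rerun the standards first, though, followed by a parental and an edited extract prepared together, using the same buffers and similar loads. I'm assuming this is SAX HPLC.

If the standards are sharp and only IP5 has a shoulder, it is probably a real species, and enrichment over the parental line would point to the edit. Halve the gradient slope through that region and, if you collect fractions, take them every 15 to 30 seconds. Spike separate aliquots with whichever IP5 isomers you have to see which part grows, remembering that SAX won't separate enantiomers. PP-IP4 also runs after IP5 and is worth considering, especially if you've knocked out IPPK. It should disappear with DIPP1 treatment, whereas an IP5 isomer should survive.

If you've removed the IP6Ks, the shoulder could be I(2,3,4,5,6)P5 or its enantiomer. That peak can rise while the later 5PP-IP4 peak falls strongly, leaving an unidentified co-eluting remnant. Locate both with standards on your gradient and integrate them separately, since pooling masks the fall.

If the standards or IP6 have shoulders too, suspect the column or a poor connection. Make fresh buffers, replace the guard, check the fittings and wash with your high salt buffer before equilibrating fully. If the distortion persists, try another column.

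If the standards look fine alone but distort when spiked into extract, the likely cause is salt, pH or overloading. Inject half as much, diluted in starting buffer, and check the neutralization. For perchloric acid extracts, chill and spin again to remove residual potassium perchlorate.

For the runs you already have, turn off automatic splitting and integrate the peak and shoulder together, using the same baseline and boundary rules throughout. Report that as IP5 plus an unresolved shoulder, since any split without a valley is fairly arbitrary. Overlaying the traces aligned on IP6 will quickly show whether the shoulder tracks with genotype or run order. Keep an aliquot of each extract frozen, and if a shallower gradient doesn't resolve it, send unlabeled preps for CE-MS.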